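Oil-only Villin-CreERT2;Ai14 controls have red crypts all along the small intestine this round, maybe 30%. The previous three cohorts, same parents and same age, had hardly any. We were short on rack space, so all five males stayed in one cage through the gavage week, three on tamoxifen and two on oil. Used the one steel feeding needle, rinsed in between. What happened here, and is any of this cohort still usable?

Your oil controls almost certainly got tamoxifen from their cage mates. Treated mice shed it and its active metabolites in feces and urine, and the others take it up through coprophagy and grooming. Ai14 recombines so readily that this is enough. The shared needle may have added some, since rinsing removes oil poorly. Villin-CreERT2 can leak spontaneously, but three nearly clean cohorts of the same age and parentage make that unlikely. Check the dosing record for a mix-up too, although a full dose would usually label far more than 30%.

What you can keep depends on the experiment:

1. The two oil mice are unusable as uninduced controls. Stem cell labeling is permanent, so a washout won't help. Any other floxed allele may also be partly deleted, and Tomato won't reliably tell you where.

2. The three treated mice are fine for labeling efficiency, sorting or descriptive tracing. Your earlier controls can document the usual background if you identify them as historical.

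3. Phenotype comparisons need new concurrent controls, ideally with a few newly treated littermates. Be cautious about precise pulse timing too, because dirty bedding can prolong exposure.

Next time, separate the groups before the first dose and keep them apart until harvest. Give each its own needle, syringe and oil aliquot, handle controls first, and change gloves between cages. Change the treated animals' bedding a day or two after the last dose and again a few days later. If space is still tight, borrow one cage slot or harvest the oil group before starting tamoxifen, provided a small age difference is acceptable. Don't plan on reuniting separated males, as they will probably fight.

You don't need a separate experiment to prove the route, since clean controls next round will confirm that you've fixed it. If they're still red, examine a completely untreated littermate. A clean gut there points to contaminated oil or equipment, while a red one means leak and a reason to recheck genotypes.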